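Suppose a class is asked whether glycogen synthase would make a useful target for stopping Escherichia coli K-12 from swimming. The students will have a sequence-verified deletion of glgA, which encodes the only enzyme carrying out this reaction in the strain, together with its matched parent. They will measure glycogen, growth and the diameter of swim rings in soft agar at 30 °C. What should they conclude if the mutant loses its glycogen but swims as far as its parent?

They should reject the enzyme as a target for swimming under these conditions.

A negative knockout can mislead when several enzymes perform the same reaction. In passaged Acinetobacter baumannii AB5075, for example, disrupting ppk1B lowers starvation-induced polyphosphate yet spares biofilm and surface motility, while a mutant of its paralog ppk1A shows the reverse. Results on that split differ between laboratories, so anyone working with such a family should check it in their own strain, measuring product and phenotype in a mutant of each copy.

Here, however, GlgA is the only enzyme that performs the reaction. A verified deletion removes the whole activity, and there is no second copy left to test.

The ordinary comparison is therefore enough. Grow independent cultures of mutant and parent side by side, inoculate the same batch of soft agar, and measure the rings at the same time. Confirm the loss of glycogen and compare growth. If the mutant keeps its swimming ability, drop glycogen synthase as a target for swimming in this medium at 30 °C.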